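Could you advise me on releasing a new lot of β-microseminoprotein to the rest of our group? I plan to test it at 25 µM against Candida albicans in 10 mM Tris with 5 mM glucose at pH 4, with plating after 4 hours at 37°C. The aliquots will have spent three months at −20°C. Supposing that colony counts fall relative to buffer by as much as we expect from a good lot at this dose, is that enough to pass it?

Yes, pass the lot on the ordinary comparison with buffer. Run replicate protein and buffer tubes from one cell suspension, with 4,000–10,000 cells in each, and plate equal volumes. Calculate the fraction killed as one minus the ratio of the mean protein count to the mean buffer count, and check it against your usual acceptance range.

That comparison can mislead when a lot seems to do nothing. Purified β-microseminoprotein can look inactive against C. albicans in acidic buffer with no added calcium, yet kill when EDTA is present. Such a lot deserves a retest with equimolar EDTA, beside an EDTA-only control, before anyone discards it.

In the case you describe, the protein already kills at its expected potency. There is no missing activity to recover, and the two extra conditions would not change your decision. Time in the freezer is no reason to doubt activity measured after thawing. Record the dose, pH, storage time and fraction killed, and release the aliquots.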